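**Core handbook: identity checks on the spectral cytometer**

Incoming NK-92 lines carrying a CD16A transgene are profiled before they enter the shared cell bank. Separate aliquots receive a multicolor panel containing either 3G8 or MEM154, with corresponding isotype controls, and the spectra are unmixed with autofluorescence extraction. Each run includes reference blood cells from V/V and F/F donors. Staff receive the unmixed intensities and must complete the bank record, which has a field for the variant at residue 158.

The references are primary cells, whereas the samples are transfectants that may carry a tenth to a hundredth as much CD16. That gap probably explains why 158V NK-92 can be plainly 3G8-positive but MEM154-dim. Unmixing cannot make up for scarce bound antibody.

1. **Record expression from 3G8.** Its signal above isotype confirms surface receptor, but estimates density loosely because it binds V somewhat better.
2. **Enter "residue 158 undetermined" at intake.** A dim line could be either variant, even when both donor references pass.
3. **Complete the field from cDNA sequence spanning residues 48 and 158.** This identifies the variant regardless of surface density. Include parental NK-92, which retains its own FCGR3A, and a tube without reverse transcriptase to expose DNA carryover.
4. **Qualify MEM154 before citing it.** Run sequenced V and F NK-92 transfectants with matching culture conditions and similar 3G8 brightness. Unless they separate consistently, weak signal carries no information. Published cutoffs cannot replace this check, because the evidence is from a single laboratory and the density explanation remains untested.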